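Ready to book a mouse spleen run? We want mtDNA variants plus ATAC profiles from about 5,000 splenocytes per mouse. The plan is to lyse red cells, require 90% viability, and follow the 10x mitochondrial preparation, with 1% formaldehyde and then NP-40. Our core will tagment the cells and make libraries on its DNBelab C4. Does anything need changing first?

Best answer: Look at the handover between your bench and the core, where cells preserved for one manufacturer's kit enter another's. Two kits can perform the same assay yet differ in how well their enzymes cope with chemically modified material. Nothing about the cells' appearance need warn you.

Your splenocytes will arrive with proteins crosslinked to their DNA, which may hamper amplification after encapsulation. The mechanism is unsettled and the direct evidence comes from cell lines, but formaldehyde on C4 gives only about one mitochondrial fragment in seven. You risk thin coverage, with variant-bearing cells scored as negative.

Swap the formaldehyde for cold absolute methanol. On C4, it improves both mtDNA recovery and transcription start site enrichment, and in spleen you can expect about half the fragments to be mitochondrial.

Keep washed cells in 1 mL of precooled methanol on ice for 10 minutes. Pellet at 300 × g, resuspend gently in 1 mL of cold PBS, and pellet again. Permeabilize for 10 minutes on ice in 100 µL of buffer containing 0.1% NP-40, with no Tween-20 or digitonin. Wash three times without detergent at 400 × g, running every spin for 5 minutes at 4°C, and deliver the cells in PBS with 1% BSA.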